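This method sets the temperature for one-pot assays combining loop-mediated amplification (LAMP) with a moderately heat-tolerant, reporter-cleaving nuclease. For SfaTnpB with an engineered guide and Bst 3.0 polymerase, a conventional 50–65 °C scan is centred about 10 °C too high. In a diluted mix with reduced primers, this pair detects best at 46–48 °C. A mix with full-strength primers and polymerase amplifies well at 54–65 °C but gives no reporter signal, although the nuclease alone stays active to about 55 °C. Gels also mislead: cooler reactions can fluoresce strongly without a visible ladder.

LAMP primers and polymerase together inhibit SfaTnpB, and further weakening by heat probably explains much of the failure at 60 °C and above. The failure near 54 °C is unexplained. Excess amplicon may suppress the nuclease, or the nuclease–guide complex may simply be unstable in that mix. Cool reactions probably need only a little amplicon for detection, though digestion by the nuclease could also account for the missing ladder.

Run this pair at 46–48 °C, and judge conditions by reporter signal and detection limit. Cut the primer mix's share of the volume by roughly two-thirds, using 1.0–1.5 μl per 35 μl instead of 2.5 μl per 25 μl. Going much lower costs signal.

One working 35 μl recipe contains 1.2 μl primer mix, 1 μl Bst 3.0, 3.5 μl dNTPs, 2.5 μl amplification buffer, 1.5 μl MgSO4, 2.5 μl 10× FastDigest Buffer, 250 nM SfaTnpB, 750 nM guide and 250 nM reporter. Incubate at 48 °C for 40 minutes, then at 80 °C for 5 minutes. Expect to detect a few copies per microlitre. One way to validate the assay is to test related non-targets and compare real extracts against qPCR.

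These conditions work across several targets and on clinical and veterinary samples, so start there with new primer sets. Include 44 °C in any scan, in case the optimum lies lower still.

For another moderately heat-tolerant nuclease or another polymerase, run the complete mix at 44, 48, 52, 56 and 60 °C, at full and one-third primer concentration, with 1,000 target copies and no-template controls. If cooler or leaner reactions give more signal, adopt them after a template dilution series. If none gives signal, add heat-inactivated amplicon to distinguish failed amplification from an inactive nuclease.

Keep the usual LAMP conditions when they win that comparison, or when amplification is a separate step. Otherwise, default to the cooler winner, which for SfaTnpB with Bst 3.0 means 48 °C with reduced primers.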